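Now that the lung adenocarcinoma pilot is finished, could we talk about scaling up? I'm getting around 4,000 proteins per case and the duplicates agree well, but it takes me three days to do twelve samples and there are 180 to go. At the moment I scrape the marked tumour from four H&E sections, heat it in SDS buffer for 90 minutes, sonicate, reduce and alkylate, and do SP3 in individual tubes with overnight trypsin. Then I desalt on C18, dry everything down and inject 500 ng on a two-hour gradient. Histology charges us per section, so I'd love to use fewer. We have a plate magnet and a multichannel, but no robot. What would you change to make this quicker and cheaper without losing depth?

I'd move to 96-well plates, reduce and alkylate after the bead washes, cut down to one or two sections and drop the separate C18 step. Keep the 90-minute heating and overnight digestion, which protect depth and cost little hands-on time.

Check your pilot yields first. You only need about 1.5 µg of peptide for measurement, injection and a repeat, so cases that gave 6 µg or more should manage on one section. Reducing and alkylating in H&E lysate can cost most of the peptide, probably because of eosin, and fixed 500 ng injections would hide that, so washing first may save you sections. Also ask about 10 µm unstained sections, which you can dewax and scrape using the existing diagnostic H&E as a guide. That avoids both staining charges and eosin. Keep two sections for tumours under roughly 10 mm².

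Heat in 40 µL of your SDS buffer in tightly capped PCR strips, using a cycler with a heated lid, and sonicate them together in a bath. Transfer to a plate that suits your magnet, keep your current binding conditions, and wash three times with 80% ethanol. Resuspend in about 30 µL of 50 mM ammonium bicarbonate, then reduce with 10 mM DTT at 50 °C and alkylate with 20 mM iodoacetamide at room temperature in the dark, for 45 minutes each. With unstained sections, you can instead do both in the lysate with 10 mM TCEP and 40 mM chloroacetamide for 10 minutes at 95 °C. Four batches of 45 cases plus controls should take about two days each, with scraping the slowest part, so do that ahead and freeze the tissue.

Digest in the same wells, then remove the beads, acidify and inject without drying. Spin and repeat the magnet step first, because stray beads block columns. This works best with a trap column, so if your LC lacks one or the core insists on desalting, use a C18 plate. If SDS carries over, add an SP3 peptide cleanup.

The gradient then becomes the bottleneck, at 15 days before overheads. If you currently use DDA, a 60-minute DIA method on a recent instrument will probably match or exceed 4,000 proteins.

Before committing, rerun six pilot cases, including the smallest, and compare yield per section, depth and duplicate agreement. Split a few H&E lysates between the two orders to see how much washing first gains in your tissue. Test the shorter gradient on leftover pilot peptides so you can judge it separately. Then fix the method, balance clinical groups across plates, and include a blank and pooled reference on each.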